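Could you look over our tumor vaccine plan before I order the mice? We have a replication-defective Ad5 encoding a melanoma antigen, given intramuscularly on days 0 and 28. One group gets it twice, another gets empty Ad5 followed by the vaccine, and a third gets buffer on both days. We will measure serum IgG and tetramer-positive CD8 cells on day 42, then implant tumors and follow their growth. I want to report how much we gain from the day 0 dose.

Add a group that gets buffer on day 0 and vaccine on day 28, and make it your main comparator. Empty Ad5 immunizes mice against the carrier, which usually weakens or abolishes antibody and CD8 responses to whatever Ad5 delivers next. One exposure can be enough to blunt CD8 cells. Your planned comparison would probably credit the first dose with a gap partly created by handicapping the controls.

1. Randomize mice to vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D). Match particle dose, route and dates. D provides the baseline for tumor growth.

2. Make sure the insert contains a known CD8 epitope for your strain and that your tetramer matches it.

3. Collect serum just before day 28 and measure anti-Ad5 antibodies to confirm exposure in A and C.

4. Average the log IgG titers in each group. Report A − B as the gain from the first dose. C − B is the effect of the vector, and A − C is the contribution of the antigen in vector-exposed mice. Those two add up to A − B.

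5. Estimate C − B separately for IgG, CD8 cells and tumor burden, with confidence intervals and two-sided tests. The readouts may disagree. Antibodies occasionally rise after vector exposure, as with epitopes displayed on the capsid fiber or, for unknown reasons, Friend virus antigens. If A and C look alike and both beat B, the vector may account for much of the benefit.

6. Look for measurements at the detection limit. Finding no palpable tumors in either A or C would not show that the regimens are equivalent.

I expect suppression, but results vary between laboratories and may not carry over to your tumor model. Let your own C − B estimates settle the direction.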